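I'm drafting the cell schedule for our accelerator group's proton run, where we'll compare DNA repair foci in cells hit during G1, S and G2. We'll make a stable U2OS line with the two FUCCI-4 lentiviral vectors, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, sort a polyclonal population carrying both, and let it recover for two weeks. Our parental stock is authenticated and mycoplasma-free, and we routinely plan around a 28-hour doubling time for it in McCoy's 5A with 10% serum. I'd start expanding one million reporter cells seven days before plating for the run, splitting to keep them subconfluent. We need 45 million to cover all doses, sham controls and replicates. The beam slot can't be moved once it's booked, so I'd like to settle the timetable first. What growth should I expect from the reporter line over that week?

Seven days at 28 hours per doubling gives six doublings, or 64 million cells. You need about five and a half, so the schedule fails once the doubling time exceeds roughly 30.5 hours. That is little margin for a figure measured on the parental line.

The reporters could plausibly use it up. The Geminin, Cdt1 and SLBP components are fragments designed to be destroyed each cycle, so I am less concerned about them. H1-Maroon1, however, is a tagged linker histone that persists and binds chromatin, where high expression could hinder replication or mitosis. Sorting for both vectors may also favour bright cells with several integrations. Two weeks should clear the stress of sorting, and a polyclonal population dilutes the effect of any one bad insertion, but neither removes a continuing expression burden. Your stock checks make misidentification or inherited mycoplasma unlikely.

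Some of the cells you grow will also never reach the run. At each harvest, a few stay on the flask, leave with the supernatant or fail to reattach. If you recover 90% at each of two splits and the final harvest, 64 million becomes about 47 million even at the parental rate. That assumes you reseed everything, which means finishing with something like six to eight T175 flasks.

Starting with two million cells would cover those handling losses. The histone fusion is harder to budget for, because I have no basis for putting a limit on how much it might slow the line. Does this experiment need it at all? H1-Maroon1 is there to reveal chromosome condensation in mitosis, whereas you are comparing G1, S and G2, which Cdt1, SLBP and Geminin resolve between them. Keeping it would put a fixed beam slot at risk for a stage you are not studying.

I would therefore remove H1-Maroon1 from the mTurquoise2-SLBP plasmid before making virus, and add that cloning step to the front of the timetable. You should not count on 64 million, or even 45 million, from one million cells carrying the unmodified vectors. The line with three reporters has a better chance of growing like its parent, but measure its net growth over two passages after sorting, and commit to the beam date only when those counts support the week of expansion.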